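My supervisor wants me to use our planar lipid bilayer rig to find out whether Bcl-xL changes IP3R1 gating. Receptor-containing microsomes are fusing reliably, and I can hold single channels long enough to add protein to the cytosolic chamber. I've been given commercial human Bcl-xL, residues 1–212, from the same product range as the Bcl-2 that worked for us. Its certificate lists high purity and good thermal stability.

Human Bcl-xL runs to residue 233, so this vial is missing most of the membrane anchor. Changing from a patch pipette to a bilayer does nothing to restore it. Our experience with Bcl-2 offers no reassurance, because that protein can inhibit without an anchor while Bcl-xL seems to depend on one. Nor does the certificate help, since losing the tail can actually raise the melting temperature.

I'll obtain full-length protein with an N-terminal His6 tag and measure its intact mass. A molecule clipped in the bacteria would still bind nickel and could pass on a gel.

Before using the rig, I'll titrate 8–500 nM into dye-filled liposomes with 100 nM Bax and 20 nM Bim, normalizing to wells without Bcl-xL. Release should fall by half toward the low end of that range.

Then I'll record at submaximal IP3 with vehicle and with each construct at 0.1, 0.3 and 1 µM, keeping Bcl-2 as my positive control. Support for the anchor requirement in channel regulation is sparse, so this comparison will tell me whether it holds in our bilayers.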